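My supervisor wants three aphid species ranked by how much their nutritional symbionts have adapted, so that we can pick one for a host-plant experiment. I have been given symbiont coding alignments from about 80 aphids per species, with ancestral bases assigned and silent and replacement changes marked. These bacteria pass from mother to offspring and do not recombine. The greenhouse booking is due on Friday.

A quick ranking might reward whichever symbiont fixed the most mildly damaging hitchhikers. Their trace lies among high-frequency variants, which a 15–75% filter discards.

I'll score adaptation as replacement fixations minus silent fixations × R, with R = replacement polymorphisms/(silent polymorphisms + 1), diagnosing each species separately. Where sweeps occur and R below 15% clearly exceeds R at 15–75%, I'll extend that window to just short of fixation. Where clonal interference dominates, I'll leave it alone. Where background selection dominates, both scores may be too low. Before booking, I'll check whether switching windows reorders the species.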